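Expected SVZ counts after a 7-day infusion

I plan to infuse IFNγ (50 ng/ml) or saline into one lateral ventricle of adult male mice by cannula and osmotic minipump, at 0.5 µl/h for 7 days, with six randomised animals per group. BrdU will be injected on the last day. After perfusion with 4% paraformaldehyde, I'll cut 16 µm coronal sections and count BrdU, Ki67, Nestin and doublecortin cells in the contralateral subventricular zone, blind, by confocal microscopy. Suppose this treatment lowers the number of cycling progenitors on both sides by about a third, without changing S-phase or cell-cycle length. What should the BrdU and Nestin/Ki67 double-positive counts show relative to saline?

Your two readouts count overlapping populations. Ki67 marks cycling cells, while a short BrdU exposure marks those in S phase, so the BrdU count scales with the number cycling multiplied by the fraction of the cycle spent in S phase. That logic works best in tissue where dividing cells are mostly progenitors and labelled cells stay put until fixation. The adult SVZ largely meets both conditions, and labelling on the last day leaves little time for label dilution or neuroblast emigration, particularly if you perfuse within a couple of hours.

The assumption most worth questioning is cell identity. Reactive astrocytes can express Nestin and divide, and activated microglia can take up BrdU, so inflammation could mask a loss. To erase it, though, they would have to add cells equal to about a third of the normal cycling population in a very proliferative zone. Injury-driven proliferation concentrates around the cannula track, you are counting the opposite side, and your saline animals have the same surgery and infusion. IFNγ may activate microglia more widely, but replacement on that scale is unlikely. Microglia could mediate some of the cytokine's effect, which would change the mechanism you could claim without changing the predicted counts.

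You should therefore see both BrdU-positive and Nestin/Ki67 double-positive counts fall by about a third, to roughly 65 to 70% of saline, in the contralateral SVZ at matched rostrocaudal levels. The BrdU-to-Ki67 ratio should stay about the same, because S-phase and cycle lengths are unchanged. That pattern would support a smaller cycling progenitor pool, although it would not tell you whether the missing cells became quiescent, differentiated or died.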